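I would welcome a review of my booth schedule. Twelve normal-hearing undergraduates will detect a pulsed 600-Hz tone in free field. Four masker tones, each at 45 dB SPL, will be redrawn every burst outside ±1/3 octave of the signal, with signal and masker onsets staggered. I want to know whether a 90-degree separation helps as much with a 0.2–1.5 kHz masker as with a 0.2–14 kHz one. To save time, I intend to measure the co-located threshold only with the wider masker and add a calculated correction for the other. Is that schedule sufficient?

You need a measured co-located threshold for both maskers. The natural correction is 10 log10(old width / new width), with widths in octaves excluding the protected band. Here that is 10 log10(5.5/2.2), or about 4 dB. Thresholds actually average about 20 dB higher with the narrow masker, and the gap may be larger with co-located sources. Your correction would understate the release and could start staircases below threshold.

The cause is unknown. Differences in listeners, practice and tone density could all contribute to that figure, so arrange the work as follows.

1. In a few listeners, interleave quiet, broadband, narrow and density-matched broadband conditions with co-located sources. Matching takes about ten broadband tones, which raises the total level by about 4 dB, so allow for that. Drop the 20-dB allowance only if the gap vanishes without matching. If matching closes it, control the tones near the signal.
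2. For a first estimate of the narrow, co-located threshold, use four tones at your usual level and timing within a third of an octave of 600 Hz. Start the narrow staircases above the resulting threshold.
3. In the main sessions, interleave both ranges at both locations in every student. Subtract each student's threshold in quiet from their masked thresholds.
4. Calculate release as co-located minus separated threshold, separately for each range.
5. Before interpreting a small release, check whether that student was already close to their threshold in quiet.

With your low signal frequency and staggered onsets, expect a few decibels of release with the broadband masker, because most listeners have little masking to escape. Expect about 30 dB with the narrow one.

Put the narrow, co-located condition back on the schedule, and make sure the signal can go comfortably more than 20 dB above the broadband thresholds.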